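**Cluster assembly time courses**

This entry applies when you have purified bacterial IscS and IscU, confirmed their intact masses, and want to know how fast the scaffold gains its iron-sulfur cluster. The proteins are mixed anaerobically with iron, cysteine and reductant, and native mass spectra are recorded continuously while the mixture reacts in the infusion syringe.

Native spectra are normally acquired in ammonium acetate, but acetate inhibits the assembly you are timing.

1. Use deoxygenated 200 mM ammonium formate, pH 8.0, because it supports both spraying and catalysis.
2. Monitor identical anaerobic mixtures at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, because formate also slows assembly somewhat.
3. Divide the initial formate slope by the Tris slope to estimate the activity retained.
4. Only then interpret MS kinetics, checking them against the optical trace. Report comparisons within formate, since these rates are not physiological.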